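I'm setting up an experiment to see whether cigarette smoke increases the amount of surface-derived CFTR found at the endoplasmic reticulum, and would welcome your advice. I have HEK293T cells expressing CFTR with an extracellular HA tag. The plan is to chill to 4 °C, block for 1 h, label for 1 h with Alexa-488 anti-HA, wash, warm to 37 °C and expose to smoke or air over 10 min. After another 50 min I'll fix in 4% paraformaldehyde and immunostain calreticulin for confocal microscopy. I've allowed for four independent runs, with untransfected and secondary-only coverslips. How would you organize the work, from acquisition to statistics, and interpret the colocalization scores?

At 4 °C, endocytosis essentially stops and antibody cannot enter intact cells, so only surface CFTR is labelled. Newly made CFTR in the ER stays invisible. Warming restarts trafficking, and the Alexa-488 signal then follows the labelled population.

Could rewarming and air exposure alone send that population to the ER? Some will certainly internalize, but it normally enters endosomes and mostly recycles, with a portion going to lysosomes. To hide a smoke effect, handling would have to deliver most of the label to the ER within an hour, which is implausible. Both groups also share the chilling, antibody and warming, so the modest overlap they produce is the baseline you need. Your design can answer the question as it stands.

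Process smoke and air coverslips together in each run. After fixation, permeabilize and detect calreticulin with a far-red secondary that does not recognize the anti-HA antibody. Use untransfected cells to set the Alexa-488 background and secondary-only coverslips to set the ER-channel background. Acquire channels sequentially at about one Airy unit, with fixed settings and no saturation. Code the slides and choose roughly 20 to 30 labelled cells per condition per run without looking at overlap.

Outline whole cells, including the plasma membrane, and apply one thresholding rule throughout. Calculate the Manders coefficient for the fraction of Alexa-488 signal in calreticulin-positive pixels. Average within each run and compare the four pairs of means with a paired t-test, showing every pair and the mean difference with its 95% confidence interval.

A consistently higher score with smoke means that more surface-derived CFTR lies at the ER, within confocal resolution. For example, 0.35 against 0.15 would mean that an extra fifth of the label overlaps the ER. Similar scores with a narrow interval would argue against a substantial shift at 60 minutes.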